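Can having more of a protein make it harder to tell how well it works?

In bacterial sensors, the activator BjaR should switch on a reporter only when a chemical signal arrives. In great excess it does so unprompted, and a good sensor seems barely responsive. Making less activator restores the contrast.

In mice, a transcription factor lacking one domain can accumulate above its normal level, possibly through lost feedback. Numbers then seem to make up partly for weakness, so the animals understate what the domain contributes.

The mechanisms differ, but abundance blurs a real distinction in both.

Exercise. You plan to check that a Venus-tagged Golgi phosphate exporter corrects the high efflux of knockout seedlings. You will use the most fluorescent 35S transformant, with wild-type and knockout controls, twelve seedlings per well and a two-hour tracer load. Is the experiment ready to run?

Solution. The design selects for abundance, which can conceal the difference between working and faulty proteins. The fusion matches the overabundant regulators, and efflux is the blurred readout. As with BjaR, and unlike the mice, something functional may look defective.

The plan needs changing. Strong overexpression of this exporter can raise efflux to knockout levels, probably because an easily overlooked fraction reaches the plasma membrane. This happens even with rescued growth and predominantly Golgi signal. Assess complementation in two or more native-promoter lines, keeping both controls and measuring transcripts relative to wild type. Accept the fusion if these lines release normally, and interpret the 35S transformant separately, as gain of function.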